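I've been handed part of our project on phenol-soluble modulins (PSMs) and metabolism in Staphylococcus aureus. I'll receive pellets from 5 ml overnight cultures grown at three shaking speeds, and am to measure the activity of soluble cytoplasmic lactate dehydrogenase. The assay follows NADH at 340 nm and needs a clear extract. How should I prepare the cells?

The routine choice is to lyse and spin, which means judging the cells after discarding part of them. That goes wrong if the target has some property that steers it into the discard, as smallness lets certain marine microbes escape a collecting filter. The PSMs themselves may be such a case. They are recovered less well from cleared lysostaphin and CHAPS lysates than from intact-cell washes, possibly because they bind released proteins or lipids. For them I would wash whole cells and never treat a lysate as the total.

My target, though, is a soluble enzyme of the cytoplasm. A surface wash would leave it locked inside, and once the cells are open, the supernatant is exactly where it belongs. These are the textbook conditions for a cleared lysate. I'll digest with lysostaphin in a nondenaturing buffer, spin in the cold, and assay the supernatant promptly, reporting activity per milligram of soluble protein.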